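Observing living cells can change them, so that even reference samples are treated samples. Pipettes used to record pairs of brain cells can find far fewer connections than optical methods do. They possibly leak ATP and GTP on approach, silencing synapses while the recordings still look clean.

Similarly, a genetic driver that lights up fly neurons can apparently truncate their branches, possibly by poisoning them. Examining more brains merely repeats the distortion. In both fields, it takes an independent method to reveal the bias.

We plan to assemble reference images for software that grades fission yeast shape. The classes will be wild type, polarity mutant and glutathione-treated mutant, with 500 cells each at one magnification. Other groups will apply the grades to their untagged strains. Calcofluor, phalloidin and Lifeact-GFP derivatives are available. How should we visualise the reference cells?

One option keeps a probe on actin throughout growth, so its images may not represent unprobed cells. Lifeact would be our pipette or driver, although it can make things look better: it can partly correct mutant shape. The two mutant classes might converge, teaching the software that glutathione does nothing. Evidence comes from one mutant, so check ours.

1. Build the set from untagged cells stained with calcofluor after growth.
2. Before admitting Lifeact images, compare septum width in both genotypes with and without reporter and glutathione.
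3. If the reporter shifts baseline or response, exclude those images and show actin with phalloidin.
4. If untagged mutants do not respond, delete a glutathione-degrading dipeptidase and retest. Call treated cells rescued only if they improve on untreated double mutants.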